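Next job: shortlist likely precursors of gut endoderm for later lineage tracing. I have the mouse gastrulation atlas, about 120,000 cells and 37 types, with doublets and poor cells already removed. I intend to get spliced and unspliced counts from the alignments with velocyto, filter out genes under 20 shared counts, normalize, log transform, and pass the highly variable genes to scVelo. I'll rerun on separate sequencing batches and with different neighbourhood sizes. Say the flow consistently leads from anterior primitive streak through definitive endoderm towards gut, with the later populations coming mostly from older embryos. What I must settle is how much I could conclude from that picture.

The arrows come from comparing each cell's unspliced RNA with the amount expected from its spliced RNA, so the first question is whether those counts carry enough information. They are sparse, and many arise from internal priming in introns. But a gene's capture bias is largely shared across cells and absorbed into its fitted ratio, while filtering and neighbour averaging reduce random noise. For noise to explain your picture, it would have to give the same direction across batches and neighbourhood sizes and also agree with embryo age, which the model never used. That is unlikely.

An error that would not cancel is a change in kinetics along the path. scVelo's usual models assume fairly simple rates for each gene, so a coordinated surge in transcription can reverse arrows in every batch alike. Here, though, reversal would mean gut giving rise to primitive streak, against both the sampling times and established embryology. Such effects could distort local arrows or speeds, but are unlikely to have produced the overall direction.

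The remaining issue is that cells can converge on similar expression from different origins. Visceral endoderm intercalates with definitive endoderm and contributes to the gut, particularly posteriorly, and a smooth flow can hide that minority input. This affects how complete your shortlist is without undermining the main route.

You could reasonably conclude that the data support a progression from anterior primitive streak through definitive endoderm to gut, and shortlist those two populations as likely precursors. Choose tracing markers and labelling times from the cells along that path, and include visceral endoderm if you want to cover all sources of gut. The picture would not establish that individual cells are committed, what fraction reach the gut, or how quickly they do so. Those are questions for the lineage tracing, and this is a sound basis for planning it.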